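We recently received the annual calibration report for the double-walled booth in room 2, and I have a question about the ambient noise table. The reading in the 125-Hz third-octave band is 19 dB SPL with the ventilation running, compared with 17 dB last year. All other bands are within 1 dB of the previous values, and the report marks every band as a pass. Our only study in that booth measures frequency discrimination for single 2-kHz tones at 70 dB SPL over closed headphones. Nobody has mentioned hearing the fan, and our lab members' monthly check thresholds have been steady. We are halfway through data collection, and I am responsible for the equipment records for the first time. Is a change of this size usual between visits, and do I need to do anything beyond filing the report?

Yes, a 2 dB change in one low-frequency band is quite usual, and you don't need to do anything beyond filing the report. The booth passed, and you can carry on collecting data.

Low-frequency readings tend to vary most between visits. Ventilation and building rumble are concentrated there, booths attenuate them less well, and a slightly different microphone position or fan load can move the reading by a couple of decibels. The difference is also comparable to the ordinary uncertainty of this kind of measurement. With every other band within 1 dB, the report describes a stable booth.

It has no bearing on your study, either. The 125-Hz band is four octaves below your tones, and 19 dB SPL is around or below the normal threshold of hearing at that frequency, even before anyone puts on headphones. It cannot affect frequency discrimination at 2 kHz and 70 dB SPL, and your steady monthly thresholds are consistent with nothing having changed. There is no reason to retest anyone, split the data into before and after, or mention the change in the paper.

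For the records, file the report alongside last year's and add a dated log entry such as: "Annual report reviewed. All bands pass. The 125-Hz band was 19 dB SPL with ventilation on, compared with 17 dB last year. No action required." Note when the next calibration is due, and keep the monthly checks going as usual.

Since you're taking over the records, a simple spreadsheet with each year's band levels and the ventilation setting is worth starting, because it makes real drift easy to tell from scatter. I would only call the calibration service or facilities if a band approached its limit, climbed steadily over several visits, or someone noticed a new hum or rattle.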